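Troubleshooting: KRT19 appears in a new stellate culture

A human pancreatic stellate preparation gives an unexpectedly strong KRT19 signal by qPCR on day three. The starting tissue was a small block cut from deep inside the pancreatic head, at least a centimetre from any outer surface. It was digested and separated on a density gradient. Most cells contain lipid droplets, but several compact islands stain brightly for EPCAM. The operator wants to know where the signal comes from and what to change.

Treat this as ordinary ductal carryover. KRT19 is ambiguous when a digest includes the pancreatic surface, whose mesothelium also expresses it and can accompany stellate cells through a gradient. That is why whole mouse pancreas preparations need Msln, Upk1b and GPM6A checks. This block came entirely from the interior, so that covering never entered the tube, and the EPCAM-bright islands fit duct epithelium. Strain out undigested fragments, collect the band more carefully, and deplete EPCAM-positive cells if necessary. Then repeat the usual EPCAM and KRT19 measurements.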